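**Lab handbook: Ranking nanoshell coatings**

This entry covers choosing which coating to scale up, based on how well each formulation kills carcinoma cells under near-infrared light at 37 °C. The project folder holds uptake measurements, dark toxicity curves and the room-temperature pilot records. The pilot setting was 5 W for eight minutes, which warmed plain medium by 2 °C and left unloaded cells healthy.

The usual first move is to reuse 5 W, because 39 °C implies negligible thermal dose. That calculation can mislead.

1. Presume 5 W is damaging, because tolerance at 37 °C can be three to five times lower. Laser injury would make every coating look effective.
2. Test unloaded cells at 37 °C from 0.5 W in half-watt increments, because evidence is too sparse to predict your threshold.
3. Measure next-day viability against equally warmed, unirradiated wells to isolate the laser's effect.
4. Rank coatings below the first decline, so that killing reflects the particles.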